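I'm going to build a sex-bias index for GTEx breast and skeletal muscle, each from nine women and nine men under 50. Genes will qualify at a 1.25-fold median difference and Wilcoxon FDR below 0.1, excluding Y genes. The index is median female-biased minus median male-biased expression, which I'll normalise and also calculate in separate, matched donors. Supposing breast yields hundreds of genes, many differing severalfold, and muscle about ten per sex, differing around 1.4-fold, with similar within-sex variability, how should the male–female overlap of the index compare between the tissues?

Overlap depends on the distance between the sexes' mean indices relative to the spread within each sex. On a log2 scale, genes differing 1.4-fold in each direction give a muscle gap of about one unit. If the typical breast gene differs two- to threefold, its gap is roughly two to three units. Medians over hundreds of genes are also steadier than medians over ten. Applying a common rescaling to both sexes within a tissue changes gap and spread together, leaving overlap unchanged.

One concern is that the discovery donors differ by chance as well as by sex, and gene selection builds those differences into the index. This bias does not cancel between tissues. It is small relative to severalfold breast effects but could account for a substantial part of a 1.4-fold muscle effect. The separate donors expose it, provided the gene lists and scaling are kept fixed, and any shrinkage should strengthen the contrast between tissues.

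Another concern is composition. Female breast samples generally contain more glandular epithelium, while male samples are mostly fat and stroma. Many genes therefore move together, so their variation will not average away as hundreds of independent measurements would. An unusually fatty female sample, or a male sample with gynaecomastia, could score near the other sex. To reverse the ranking, however, the breast index would need roughly two to three times the within-sex spread of the muscle index. With similar variability, and muscle genes also sharing influences such as fibre type, occasional intermediate donors are likelier than a reversal.

Breast should therefore show clearly less male–female overlap, with largely or completely separate distributions. Muscle should show closer distributions, probably with some overlap, particularly in the separate donors, who provide the fair comparison. The breast separation will reflect tissue composition as well as regulation within cells.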